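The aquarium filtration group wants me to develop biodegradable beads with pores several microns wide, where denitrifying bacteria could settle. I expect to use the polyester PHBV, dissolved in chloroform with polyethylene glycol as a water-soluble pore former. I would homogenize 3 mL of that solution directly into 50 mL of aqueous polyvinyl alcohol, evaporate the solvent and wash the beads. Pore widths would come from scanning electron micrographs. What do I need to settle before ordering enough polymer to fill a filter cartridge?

I need to settle the oil-to-water ratio, meaning the volume of polymer solution divided by the volume of the bath. My 3 mL is just a convenient amount, and it works out to 6%.

In single emulsions of another polyester, PLGA, blended 80/20 with the pore former PVP in dichloromethane, pores are micron-scale at 2–2.5%. They are submicron at 1% and small or absent from 3%. I am changing the polyester, pore former and solvent, so I can't take those limits as mine. If they do carry over, though, 6% would give me almost solid beads, and I might wrongly blame the polyethylene glycol. Simply using very little solution could miss on the other side.

I'll take 2% as my starting point and bracket it.

1. I will prepare one polymer stock, so that composition cannot explain any differences.
2. I will add 0.5, 1.0, 1.25 and 1.5 mL to separate 50 mL baths, giving 1%, 2%, 2.5% and 3%. Vessels, homogenizer speed and mixing time will match.
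3. I will harden, wash, dry and sieve all four alike.
4. I will measure pores by scanning electron microscopy, breaking a few beads from each batch in case a skin covers a porous interior. Bacteria need a way in, so I'll record surface openings separately.
5. If width peaks in the middle, I will repeat that batch and fix the ratio. If the widest pores are at either end, I will extend the series in that direction.
6. If all four look the same, or the best is still too fine, I will hold a ratio in that range and try more polyethylene glycol first. Raising the pore former fraction at 2% enlarges pores in PLGA/PVP, which makes it a reasonable next move.

This week I'll make the four small batches, and I'll size the polymer order from the yield at the ratio I choose.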